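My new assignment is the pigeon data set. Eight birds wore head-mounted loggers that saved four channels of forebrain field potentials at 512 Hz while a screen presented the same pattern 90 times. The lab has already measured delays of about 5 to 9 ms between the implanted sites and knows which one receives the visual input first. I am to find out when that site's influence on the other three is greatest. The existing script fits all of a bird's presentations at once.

The usual approach is a General Linear Kalman Filter fitted jointly across presentations, and its weakness is that quick adaptation comes with high variance. On kilohertz recordings, with many lags and constants around 0.02, it can invent enough connections to bury the real source. That would push me toward separate fits for each trial, or toward downsampling.

But these loggers saved at 512 Hz. Multiplying by the longest delay, 0.009 s, gives about 4.6, so five lags will do. Even the shortest delay spans more than two samples. I already have the low rate and known timescales that joint fitting needs, and separate fits would delay the very peak I have been asked to time. I will use the script as it stands.

First I will align the epochs to pattern onset and fit one model of order five per bird. I will set the constants governing coefficient drift and noise covariance to 0.03.

Next I will take the coefficient matrix A_r at each lag and build A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/512). Dividing |A_kj|² by Σ_m |A_km|² gives me squared partial directed coherence from j to k. After averaging over the lab's usual band and adding up the three outgoing connections, I will have one outflow curve per site. The time of the input site's maximum is my answer.

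Then come the checks I would make on any network, however well the model predicted the signals. I will subtract the second highest outflow at that maximum, resample birds, and see whether the 95% interval stays positive. I will compare the latency with the known visual response, and compare expected targets with equidistant controls if four electrodes allow it.

Finally, the recommended constants have not been tested broadly, so I will try 0.02 and 0.05, along with orders four and six, and note any shift in timing.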